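Does an unchanged output mean unchanged workings? Fly memory neurons expressing a bacterial sodium channel can nearly stop firing while their axonal calcium responses look normal. Slow voltage changes probably open the calcium channels that spikes once opened.

Likewise, a soil bacterium can keep protecting roots after losing the first enzyme for an antibiotic. It makes none in culture, but in soil probably obtains an intermediate and finishes the job. Both outputs seem to survive by a detour.

Exercise

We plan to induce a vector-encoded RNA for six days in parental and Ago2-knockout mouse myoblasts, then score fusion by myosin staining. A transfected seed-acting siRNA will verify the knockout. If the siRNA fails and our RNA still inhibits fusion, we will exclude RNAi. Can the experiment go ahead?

Solution

Scoring only the endpoint after one deletion leaves any detour invisible. Ago2 stands where the spikes and first enzyme stood, and other Argonautes could provide the detour, making the exclusion false.

Expressed shRNAs can outlast Ago2 loss in HCT116 cells even when a transfected siRNA's seed effect vanishes. This is not consistent between laboratories, so test it in myoblasts. Add two or more known seed-acting shRNAs and a scrambled control in comparable inducible vectors, with identical selection and six-day induction. Measure expression and compare within each genotype. Persistent inhibition of fusion argues against RNAi only if these shRNAs become inactive. Otherwise, report just that Ago2 is unnecessary.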